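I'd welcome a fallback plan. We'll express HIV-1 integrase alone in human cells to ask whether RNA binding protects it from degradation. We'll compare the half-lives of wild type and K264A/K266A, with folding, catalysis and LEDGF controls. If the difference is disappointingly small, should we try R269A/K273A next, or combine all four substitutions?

Either move assumes that damaging a site removes only the activity you care about. Other activities may rely on it too, and their loss gets added to your effect. In Zymomonas bacteria, deleting ATP synthase's catalytic part also weakens other ATP production, for reasons unknown, so the synthase can be given too much credit.

Your extra casualty is INI1/SMARCB1 binding, which both double mutants impair about as much as RNA binding. Your controls can't see that, so a bigger difference could tempt you to overclaim protection by RNA.

Before making more mutants, compare C-terminal domain binding to INI1 residues 183–304 and TAR RNA at roughly 100 mM NaCl, and confirm by full-length co-immunoprecipitation. Call a variant RNA-selective only if INI1 binding stays near wild type. Expect neither of yours to qualify.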